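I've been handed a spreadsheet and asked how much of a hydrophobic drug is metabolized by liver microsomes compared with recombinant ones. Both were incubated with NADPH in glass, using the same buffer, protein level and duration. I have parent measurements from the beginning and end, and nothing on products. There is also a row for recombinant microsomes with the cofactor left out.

My first impulse is to subtract that row from everything. But that assumes both preparations lose equal amounts when no metabolism occurs. With hydrophobic drugs, those losses can be tens of percentage points apart under matched conditions. The liver sample might have metabolized nothing.

Could I send a number with a caveat? No, because the whole number could be background. I'll send liver recovery and say that its fraction metabolized is undetermined.

What I need is each preparation with and without NADPH, a microsome-free blank, and non-expressing host microsomes with NADPH. I'll check time-zero recovery against the amount added, avoid plastic and extract everything alike. Then I can take 100 × (parent without NADPH − parent with NADPH) / starting parent within each preparation. Anything inside replicate scatter stays unresolved.

If background rivals that difference, I'll quantify metabolites with authentic standards and compare early, linear formation rates. Too little is known for me to look up a correction factor, so the baseline has to come from our own tubes.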